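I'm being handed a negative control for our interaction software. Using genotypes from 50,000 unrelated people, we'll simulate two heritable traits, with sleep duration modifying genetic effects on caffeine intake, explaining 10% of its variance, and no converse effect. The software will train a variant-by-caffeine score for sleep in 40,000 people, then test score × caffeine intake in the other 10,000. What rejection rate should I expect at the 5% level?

Overfitting would be most people's concern, but training and testing use separate people.

I'm more struck that the variable treated as an input is generated from the one treated as the output. Any such arrangement lets the answer leak into the predictors, however cleanly the samples are divided.

Here caffeine intake contains g × sleep, for a genetic value g. The score will recover g, so the product will carry roughly g² × sleep. I expect positive coefficients and rejection far above 5%, which we might waste days treating as a coding bug. Switching to robust errors can't cure a biased estimate.

The test itself needs changing. I'll add an additive caffeine scan, check its score's prediction, and put that score in the product. Caffeine intake itself will remain a main effect, along with both sleep scores. Then I'll run both directions, with fresh scans for each. Before correction for the two tests, the false direction should reject about 5% of the time, and the true direction will tell me our power.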